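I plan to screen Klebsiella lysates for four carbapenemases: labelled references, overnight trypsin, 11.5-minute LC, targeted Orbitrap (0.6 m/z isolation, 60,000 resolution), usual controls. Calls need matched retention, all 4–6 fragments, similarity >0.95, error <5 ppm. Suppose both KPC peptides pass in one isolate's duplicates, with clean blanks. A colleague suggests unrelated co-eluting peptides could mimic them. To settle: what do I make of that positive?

Your colleague is right that a short gradient crowds a whole-cell digest, and unrelated peptides will sometimes share a 0.6 m/z window with a target. To produce a false call, though, one would have to elute with the labelled reference and supply every monitored fragment within 5 ppm, in nearly the right proportions. The same coincidence would then have to occur for the second KPC peptide. Interference usually adds to one or two fragments and lowers the similarity score, so it is far more likely to spoil a true match than to create two false ones. Duplicates alone would not exclude it, but your identification criteria effectively do.

Real KPC peptide could also come from carryover or from unlabelled impurity in the references. Your clean blanks argue against carryover, and an impurity would appear across all spiked samples, including the negative controls.

I would report this isolate as positive for KPC protein, with no need for a longer gradient. The result does not by itself identify the KPC variant or give a carbapenem MIC, so use sequencing or susceptibility testing if you need those.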